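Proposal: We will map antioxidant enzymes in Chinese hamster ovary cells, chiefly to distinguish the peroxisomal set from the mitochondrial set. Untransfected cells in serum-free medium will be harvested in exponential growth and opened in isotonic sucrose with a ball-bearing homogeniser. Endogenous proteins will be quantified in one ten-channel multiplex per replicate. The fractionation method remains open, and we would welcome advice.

Review: Mistargeting through overexpression, the usual objection to localisation work, does not arise with endogenous proteins.

The open step has to tell two particular particles apart. It is tempting to choose whichever method has the best general resolution, but that reputation is little help for a pair that happens to match in the quantity being sorted.

The default here would be an equilibrium gradient, which responds to density and makes no use of the larger size of many mitochondria. Should the two organelles band together, peroxisomal enzymes could be credited to mitochondria.

I suggest finely stepped differential centrifugation. In gently lysed human osteosarcoma cells it can separate these profiles more clearly than 8–18% iodixanol, probably because sedimentation rate rises with the square of diameter. Experience elsewhere is mixed, so hamster cells need their own pilot.

After a 200 × g clearing spin, take nine successive pellets, the last near 120,000 × g, and give the tenth channel to the supernatant. Normalise each profile and check cross-validated F1 scores for both marker sets. Include endoplasmic reticulum and lysosomal markers, which may follow peroxisomes and mitochondria respectively, and merge any unresolved classes before assigning enzymes.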